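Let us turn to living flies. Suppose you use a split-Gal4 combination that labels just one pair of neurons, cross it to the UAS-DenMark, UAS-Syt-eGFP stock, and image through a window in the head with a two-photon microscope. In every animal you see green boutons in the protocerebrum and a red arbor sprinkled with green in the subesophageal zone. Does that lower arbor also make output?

Most of you would say yes, since the driver is clean and no antibodies were used. But this reporter can itself label the subesophageal zone green, apparently without Gal4, and every animal carries it. The evidence is thin, so test your stock. Cross it to flies lacking any driver, and image the progeny with identical settings. Accept only puncta that follow your neurons' branches in single planes and clearly exceed those controls at the same location. Until then, say the labeling suggests subesophageal input and protocerebral output, and leave local output open.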